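Dear colleague,

To verify a chemical lesion of serotonin fibres, researchers measure the serotonin left in that patch of rat cortex. At three weeks it is severely depleted. After months of behavioural testing it can be normal, probably because axons regrow, so they need a separate group of animals collected early.

Ecologists face something similar with antibiotics in fish tanks. The water's bacteria change during dosing, but can look ordinary after a week of clean water, possibly because drugs and microbes are flushed away. In both fields, a latecomer measures the recovery and may mistake it for no effect.

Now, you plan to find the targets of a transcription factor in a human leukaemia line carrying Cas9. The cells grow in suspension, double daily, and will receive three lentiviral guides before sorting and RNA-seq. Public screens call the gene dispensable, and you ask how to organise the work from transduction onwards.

Your culture will also keep renewing itself after you disturb it. Editing is your lesion, and the transcriptome your water sample. Cells retaining function could replace the knockouts, or the knockouts could adapt, leaving you with a misleadingly short target list.

In mouse progenitors, a broad response on days 3–5 can be lost by about day 7, despite sorting and a non-essential score. Nobody has established why, and other labs' results vary, so for your line this is a suspicion to test.

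Happily, you need no separate cohort, since you can draw repeatedly from each flask. Collect on days 2, 3, 4, 5 and 7, with controls, and measure protein loss each time. Use the first day on which the signature is reproducible across guides. If you can afford just one harvest, start with day 4, and please don't accept a late negative without looking earlier.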